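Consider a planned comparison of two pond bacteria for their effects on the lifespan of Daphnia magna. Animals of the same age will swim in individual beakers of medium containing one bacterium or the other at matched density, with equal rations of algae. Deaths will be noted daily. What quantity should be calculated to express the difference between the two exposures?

Each median lifespan reflects a strain and a setup, so the gap is D = median(A) − median(B) within that setup.

For female Aedes aegypti drinking dense Serratia marcescens in sugar, separate water adds gains a and b, which can be very unequal. The gap becomes D + a − b, so both setups must be measured.

Daphnia live immersed in their suspension. No separate drink can exist, and added water merely changes the dose. There is thus one gap at this density. Use the planned beakers and report D with its confidence interval.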